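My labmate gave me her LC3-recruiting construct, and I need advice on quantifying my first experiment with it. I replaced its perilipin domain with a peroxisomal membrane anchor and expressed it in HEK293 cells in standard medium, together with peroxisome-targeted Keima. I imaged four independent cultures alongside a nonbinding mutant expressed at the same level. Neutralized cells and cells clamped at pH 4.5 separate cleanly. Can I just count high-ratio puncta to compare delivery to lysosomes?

Go ahead and count them, using one threshold for both constructs. Subtract background, outline puncta on the sum of the two channels, and calculate I560/I440 for each. Place the threshold at the 99th percentile of your neutralized sample. Report the fraction of puncta above it per cell, average within each culture, and compare the constructs across your four replicates. Include the ratio distributions so readers can see the separation.

This kind of count becomes doubtful when a tether drives lipid droplets into lysosomes. The fat can leave those lysosomes less acidic and prompt them to release their contents, so the induced sample is undercounted despite a good acid clamp. That experiment calls for measuring sensitivity against LAMP1 enclosure and testing for export.

You removed the perilipin domain, however, and your construct now recruits peroxisomes. They have no core of stored neutral lipid to load the lysosome, and induced pexophagy is not known to provoke that exocytosis. You can read a higher acidic fraction as greater delivery, with no need for an enclosure correction or triglyceride assays.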